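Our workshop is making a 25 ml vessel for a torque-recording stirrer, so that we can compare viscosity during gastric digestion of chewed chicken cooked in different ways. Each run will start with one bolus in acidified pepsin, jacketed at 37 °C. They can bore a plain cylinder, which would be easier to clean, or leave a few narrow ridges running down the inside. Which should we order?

The detail I'd design around is that all your solids enter as a single plug. In a round chamber with an uninterrupted wall, a plug can settle into turning with the stirrer, and then very little mixing happens. It probably needs to collide with something anchored before it will shed pieces.

That behaviour is known for chewed cereals in the smooth cup of a Rapid Visco Analyser. With chicken in a custom vessel it remains a suspicion. If it occurs, though, your torque will partly describe a circling piece of meat, and you might report that cooking changes the digest's viscosity when it mainly changes how well the bolus holds together.

Order the ridges, which will act as baffles. Start from the cereal design, with three vertical strips, 1 mm wide and 1 mm deep, 120° apart, and a full-sized paddle passing about 1 mm from them. Resist cutting the paddle down, as that probably helps the lump escape. Meat fibres could wrap or jam, so try your toughest preparation first, inspect the paddle and wet-sieve the digest. Adjust the ridges or speed if needed, then hold both constant. Treat baseline torque as comparative, and record every second without smoothing, since momentary peaks from caught fragments should show roughly how long breakup takes.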